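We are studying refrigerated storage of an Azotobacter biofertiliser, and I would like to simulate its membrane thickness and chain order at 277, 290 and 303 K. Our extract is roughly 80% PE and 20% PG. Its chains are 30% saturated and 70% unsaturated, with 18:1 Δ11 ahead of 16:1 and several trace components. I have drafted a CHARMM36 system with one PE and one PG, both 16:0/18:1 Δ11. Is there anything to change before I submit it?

Yes, change the tails in two ways, or your cold run may show ordering that the extract lacks.

Your draft is 50% saturated. Try 60% POPE, 20% DOPE and 20% DOPG. The two dioleoyl lipids have no saturated chain, so saturation becomes 0.60 × 1/2 = 30%, while your headgroup ratio is preserved.

That recipe also deliberately swaps Δ11 for Δ9. Removing 16:1 and the trace chains makes packing more uniform, so an all-Δ11 model can be too thick even with saturation corrected. Shifting the double bond toward the middle of the chain puts some disorder back.

Reports from different labs are inconsistent, so confirm this for your organism. Run the complete composition alongside it at all three temperatures, with microsecond replicates at 277 K. Compare the values and slopes of area, thickness and trans dihedral fraction. An extra drop in area with a jump in trans fraction at the cold end points to ordering.

If you later study leakage during storage, use the complete composition, because the swap compensates only for structure.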